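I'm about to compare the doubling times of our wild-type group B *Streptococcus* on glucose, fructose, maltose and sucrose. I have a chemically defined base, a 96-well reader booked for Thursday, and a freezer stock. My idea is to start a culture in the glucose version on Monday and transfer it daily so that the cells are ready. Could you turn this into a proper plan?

Replace those daily transfers with a single overnight in Todd Hewitt (TH), and keep the cells out of defined medium until Thursday. In *S. agalactiae*, even one to three defined-medium overnights can enrich mutations in *fabT*, the gene for the fatty acid synthesis repressor. Your cultures might then outgrow the true wild type, with different mutations pulling replicates apart.

On Tuesday, streak onto TH agar. On Wednesday, pick at least three colonies into separate tubes of TH. On Thursday, dilute each into fresh TH, harvest near OD600 0.4, and set aside a reference pellet. Give the remaining cells two washes in your base without sugar. Start them at about 0.05 in each sugar, and in base alone to show background growth.

The cells can adjust in the reader. Skip their first one or two doublings and fit the linear portion of ln(OD) versus time. Doubling time is ln(2)/slope, and lag gets its own column. Should the slope never settle, rerun with two or three doublings in defined medium earlier the same day. Tally exposure by adding log2(final OD/starting OD) for every step in that medium. Going from 0.05 to 0.8 costs four generations.

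Selection can continue in the wells, so amplify and sequence *fabT* from the reference pellets and from each condition's final cultures, without picking colonies. Inspect for doubled peaks or the overlapping reads that follow a frameshift. The mutant share is roughly its peak height over the sum of both heights, although anything below 15–20% may be invisible. If a well takes off late or disagrees with its replicates, pass it through TH and assay it again. A persistent advantage points to mutation.

This behavior is known from just one strain background in a low-potassium glucose medium. Its effect on sugar rankings is unmeasured, and adding lipids is an untested fix. To clear defined-medium starters for future use, confirm that triplicates stay wild type after one and three passages in each medium. Any unavoidable long passaging needs parallel wild-type controls with genome sequencing.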